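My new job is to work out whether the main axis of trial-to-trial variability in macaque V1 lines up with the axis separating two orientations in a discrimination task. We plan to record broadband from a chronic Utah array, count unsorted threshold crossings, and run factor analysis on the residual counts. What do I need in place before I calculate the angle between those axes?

The angle depends on the count covariance, which depends on how I detect spikes. On these arrays, thresholding unwhitened channels gives many events that coincide across electrodes within ±0.5 ms, and correlations come out broadly higher. The covariance can even contain task-aligned structure that is absent after whitening. I could mistake that for my answer.

So the voltages must be whitened across channels first, which clears most coincidences and leaves rates and waveforms intact on most electrodes.

After a 300 Hz high-pass and median subtraction across channels, I'll have a matrix X. From its channel covariance EΛEᵀ, I get W = EΛ^(−1/2)Eᵀ, with very small eigenvalues regularized. A first pass flags 3σ events in WX. I then refit W from X with those events omitted and transform the full recording. Spikes are 6σ crossings of the whitened background, aligned to their troughs, excluding anything beyond 20σ and keeping the deeper of troughs within 0.2 ms.

Those are the counts I'll feed into the factor analysis.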